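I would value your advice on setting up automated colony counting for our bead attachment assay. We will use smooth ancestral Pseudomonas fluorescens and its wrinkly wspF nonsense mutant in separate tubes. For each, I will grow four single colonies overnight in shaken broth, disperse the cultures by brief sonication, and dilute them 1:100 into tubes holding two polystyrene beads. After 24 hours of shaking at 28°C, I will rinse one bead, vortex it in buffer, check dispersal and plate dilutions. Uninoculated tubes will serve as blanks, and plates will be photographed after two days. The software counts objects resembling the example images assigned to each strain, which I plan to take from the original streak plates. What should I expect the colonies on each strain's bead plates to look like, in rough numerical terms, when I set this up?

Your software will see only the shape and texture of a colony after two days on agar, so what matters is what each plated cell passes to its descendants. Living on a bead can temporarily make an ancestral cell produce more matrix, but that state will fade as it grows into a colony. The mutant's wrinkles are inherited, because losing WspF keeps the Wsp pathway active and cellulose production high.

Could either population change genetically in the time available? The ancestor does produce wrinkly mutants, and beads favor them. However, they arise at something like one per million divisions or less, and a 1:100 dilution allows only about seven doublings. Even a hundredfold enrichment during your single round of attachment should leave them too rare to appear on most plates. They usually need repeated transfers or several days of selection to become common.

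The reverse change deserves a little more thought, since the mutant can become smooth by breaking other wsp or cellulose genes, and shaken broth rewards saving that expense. Your overnight culture gives such cells an opening, and rinsing need not remove them, since they may attach alongside matrix producers. How common they become cannot be calculated from what you have told me. Limited experimental evidence on a wspF nonsense mutant grown on this schedule suggests that roughly 20 to 40% of the bead colonies can be smooth. Suppressor mutations are the likely cause, though unconfirmed, and the range may differ for your allele.

Plan provisionally for 60 to 80 wrinkly colonies and 20 to 40 smooth ones per hundred on the mutant plates, with the ancestor's plates almost entirely smooth. Software shown only wrinkly examples could skip around a third of the mutant's colonies and understate attachment.

Train it on both forms, using isolated two-day colonies, and apply both classes to every plate. Report total counts, wrinkly counts and the smooth fraction for each of your four cultures. Plate each sonicated inoculum too, which will show whether the smooth cells were already common before they met the beads.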